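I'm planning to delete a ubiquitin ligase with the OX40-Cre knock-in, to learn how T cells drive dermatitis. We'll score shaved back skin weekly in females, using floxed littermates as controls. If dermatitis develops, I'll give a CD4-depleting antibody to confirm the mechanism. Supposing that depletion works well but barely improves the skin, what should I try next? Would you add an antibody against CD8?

Before choosing another T cell subset, ask how you know that only T cells will lose the gene. That rests entirely on the driver's name. A marker gets its reputation from the few cell types surveyed, and others can share it unnoticed. People reprogramming rat fat cells into myelin-forming cells meet this problem: several standard markers of success are already present in their starting cells.

Your equivalent of those starting cells is the skin itself. If it loses the ligase and becomes diseased, you could deplete subset after subset while missing the source. Activated T cells wouldn't settle the matter, since they also react to abnormal skin.

OX40-Cre is extensively active in the epidermis and hair follicles of healthy mice, so regard your animals as combined keratinocyte and T cell knockouts. Measure ligase deletion in each population after sorting. Then give mutant marrow, or Cre-positive marrow with wild-type ligase alleles, to irradiated, congenically marked, Cre-negative hosts. Also give wild-type marrow to mutant and control hosts. Allow eight to twelve weeks and verify chimerism. If dermatitis tracks the host's genotype, turn your attention to the epidermis.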